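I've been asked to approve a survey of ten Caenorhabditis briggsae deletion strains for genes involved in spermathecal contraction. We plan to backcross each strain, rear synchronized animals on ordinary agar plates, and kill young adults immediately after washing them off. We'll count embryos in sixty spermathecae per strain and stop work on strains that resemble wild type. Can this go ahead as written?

Each strain lacks one part, and the score tells me only whether the overall task got done. A task with another means of completion will survive the deletion, and the missing part will get too little credit. I remember that a plant immune receptor can still pull down a pathogen protein with its recognition domain deleted, because the remainder supports association. The band alone says little about what the domain does.

An empty spermatheca could be my version of that band. These animals move until the last moment, and their body muscles may expel embryos that the organ alone could not. We would then abandon genes we were looking for.

In C. elegans, a knockdown can give normal occupancy yet fail most transits in immobilized worms. The evidence is thin and the role of movement unproven, so in C. briggsae this is a suspicion to check. I'll keep the count for promoting strains, but require films before dropping any. First I'll try wild type on 5% agarose with 0.05 µm polystyrene beads, adjusting the mount until transit almost always succeeds. Then I'll record five first ovulations per strain, for up to 30 minutes each, extending to at least ten if anything looks abnormal.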